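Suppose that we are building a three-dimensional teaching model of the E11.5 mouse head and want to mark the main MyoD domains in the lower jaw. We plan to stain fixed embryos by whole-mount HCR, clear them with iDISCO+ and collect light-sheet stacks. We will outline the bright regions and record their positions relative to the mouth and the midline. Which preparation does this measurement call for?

Start from how the image forms. Probes bind a transcript, hairpins build fluorescent polymers on them, and a region becomes visible when its recorded signal stands above background. A clear domain is therefore evidence of expression, whereas a dark region means only that this workflow detected nothing.

It follows that trouble comes when a conclusion rests on darkness. Dating facial Scx is such a case. The E11.5 whole-mount jaw is negative even with doubled probe, but confocal imaging of unfixed, fresh-frozen sections finds low Scx in the face. Ordering the two genes would require those sections.

Next, ask what the model rests on. It uses the main MyoD domains at E11.5, which ordinary whole mounts readily detect in the jaw. No onset is being dated, and no dark region is being declared silent. Whatever causes the Scx miss, these domains are visible.

Finally, positions are easiest to measure in an intact head. Stain and clear the embryos as planned, outline the MyoD domains in the stacks, and build the model from them.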